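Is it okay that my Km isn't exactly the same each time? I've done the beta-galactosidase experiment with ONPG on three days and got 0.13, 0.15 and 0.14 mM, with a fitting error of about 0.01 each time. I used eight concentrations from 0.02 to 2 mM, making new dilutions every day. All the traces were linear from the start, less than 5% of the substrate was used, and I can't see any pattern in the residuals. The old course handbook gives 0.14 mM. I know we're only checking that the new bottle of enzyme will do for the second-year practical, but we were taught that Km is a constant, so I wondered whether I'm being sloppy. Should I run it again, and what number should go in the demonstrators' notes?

Yes, that's absolutely fine, and you don't need to run it again. Put 0.14 mM in the notes.

Your three values have a mean of 0.14 mM and a standard deviation of 0.01 mM, so the variation between days is just what your fitting error predicts. Km is a constant for a given enzyme and substrate under fixed conditions, but each experiment only estimates it, and small differences in pipetting and absorbance readings move that estimate around. A scatter of about 7% with fresh dilutions each day is careful work. Your concentrations bracket Km well, the linear traces and low conversion show that you measured initial rates, and the residuals give no reason to doubt the fit.

For the demonstrators, you could write: "Km for ONPG is 0.14 ± 0.01 mM (mean ± SD, three independent experiments), in agreement with the previous handbook value."

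It would also help to give them:

- The buffer, pH and temperature you used, since the value applies to those conditions.
- The lot number, enzyme dilution and typical absorbance change per minute at 2 mM ONPG. Bottles can differ in activity while having the same Km, and your existing traces will tell you what dilution suits the class.
- A reminder that students' values will probably scatter more widely than yours, along with one of your fitted curves as an example.

The new bottle is ready for the practical.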